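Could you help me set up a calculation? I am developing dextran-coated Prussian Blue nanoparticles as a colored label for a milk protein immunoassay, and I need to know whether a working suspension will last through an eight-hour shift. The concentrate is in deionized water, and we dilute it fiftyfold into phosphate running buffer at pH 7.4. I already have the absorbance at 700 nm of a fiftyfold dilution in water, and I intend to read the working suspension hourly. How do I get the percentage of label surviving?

Add a reading in running buffer within a minute of mixing, and make that your 100%. Raising the pH reversibly moves the band toward shorter wavelengths and weakens it within seconds, so your water value would make intact label look lost. The drop may be around a fifth, but check it for your coating by comparing fresh, equal dilutions in both media.

Blank with running buffer, stay at 700 nm, and keep the pH steady. For each tube, report 100 × hourly absorbance / initial absorbance in buffer. Keep the water dilution as a separate stability control.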